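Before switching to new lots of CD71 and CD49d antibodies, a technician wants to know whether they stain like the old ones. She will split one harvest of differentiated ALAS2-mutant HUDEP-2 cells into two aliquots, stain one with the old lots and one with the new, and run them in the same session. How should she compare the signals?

Fluorescence depends on the cells, the reagent and the instrument. Cell differences matter when ranking cultures: heme-deficient ALAS2-mutant HUDEP-2 cells are dimmer than wild type for both markers despite having proportionally fewer mature cells on slides, so such rankings require morphological counts reported alongside. Here, both aliquots come from one harvest and share the same stage mix. With staining conditions and instrument settings fixed, only the reagent changes. She should compare median fluorescence and separation from background for each antibody, skip morphological staging, and apply her usual lot acceptance criteria.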